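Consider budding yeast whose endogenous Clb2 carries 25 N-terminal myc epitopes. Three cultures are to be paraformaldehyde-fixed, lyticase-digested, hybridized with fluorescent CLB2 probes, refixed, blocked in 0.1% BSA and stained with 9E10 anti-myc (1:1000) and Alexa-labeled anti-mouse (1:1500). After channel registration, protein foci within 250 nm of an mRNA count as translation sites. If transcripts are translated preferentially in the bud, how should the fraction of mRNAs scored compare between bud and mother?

Let's start with what makes a spot. The antibody sees myc epitopes, which emerge first from the ribosome, so nascent chains light up beside their mRNA. Finished Clb2 carries the same epitopes, however, and can lie within 250 nm by chance.

How often would that happen? Our search sphere is about 0.065 femtolitres. At a rough one to three detectable foci per femtolitre of cytoplasm, we would score about 6 to 18 percent of mRNAs with no translation at all. Evenly spread protein gives that same floor in both compartments, which shrinks the contrast without reversing it. Clustering mRNAs in the bud doesn't itself raise the chance per mRNA. A false bud excess needs denser free protein there, and mature Clb2 mostly collects in the nucleus, with some at the neck.

That nuclear pool is our second concern. Before anaphase it lies in the mother, where it could create false matches or hide real foci in its glare. It is bright but confined, so we can mask the nucleus and neck and compare cytoplasm in pre-anaphase budded cells.

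We should therefore expect a higher scored fraction in the bud than in the mother. With equal translation, we would expect similar fractions after allowing for local spot density. We can estimate that floor by randomizing mRNA positions within each compartment, and the bud's excess should survive its subtraction. The raw percentages will remain a relative index of translation, since they include some chance neighbours.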